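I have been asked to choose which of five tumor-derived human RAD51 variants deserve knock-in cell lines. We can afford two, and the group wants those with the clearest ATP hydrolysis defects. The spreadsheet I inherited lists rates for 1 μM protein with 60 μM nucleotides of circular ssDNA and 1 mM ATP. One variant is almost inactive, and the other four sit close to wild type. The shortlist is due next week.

I should remeasure the panel near 3 nucleotides per protomer before dropping any candidate. The spreadsheet used 60. Wild-type RAD51 slows once DNA exceeds its optimum, and variants may slow less, so one of those four could have little more than half the normal peak turnover.

Keeping 1 μM protein and 1 mM ATP, I will give all six proteins 0, 1, 2, 3, 4, 6, 10 and 30 μM nucleotides. My ranking will rest on peak heights, once I can see where wild type turns downward.

A low peak in the usual position, with no rescue by more DNA, argues against weak binding and makes a good candidate for our purpose. A peak displaced toward more DNA points to binding or assembly, so I would verify that stock's concentration and request a binding assay.

For variants sharing the optimum, I will also vary ATP from 5 μM to 1 mM there, since saturation hides Km changes. The finalists need a strand exchange test too, because slow hydrolysis can coexist with proficient exchange.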